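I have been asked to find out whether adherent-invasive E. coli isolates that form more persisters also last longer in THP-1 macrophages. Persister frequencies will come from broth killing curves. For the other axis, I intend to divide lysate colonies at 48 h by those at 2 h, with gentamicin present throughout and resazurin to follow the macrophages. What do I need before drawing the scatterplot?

A lysate contains only the bacteria that stayed, and some of these isolates leave THP-1 cells alive while bulk viability looks normal. A low point on my survival axis could therefore partly reflect departure, and resazurin would not warn me.

I need a release value for every isolate, taken when counts are dropping fastest. I'll rinse twice with PBS, plate the last rinse for carryover, and allow 2 h in 1 mL of drug-free RPMI. Then I'll plate both the bacteria spun down from that medium and the well's 1% Triton lysate. Release is the medium's share of their total.

Could an isolate that resumes growth quickly inflate that share? Possibly, so I'll take spare supernatant from each at 20 min, gently spin away macrophages, and compare colonies before and after 2 h at 37 °C. There will be too few bacteria for optical density. Any increase means trying a 20 min window and seeing whether I still detect release.

I'll use the planned correlation if monolayers are intact and release is uniformly low. Otherwise, I'll mark the affected isolates and label the axis as bacteria retained.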